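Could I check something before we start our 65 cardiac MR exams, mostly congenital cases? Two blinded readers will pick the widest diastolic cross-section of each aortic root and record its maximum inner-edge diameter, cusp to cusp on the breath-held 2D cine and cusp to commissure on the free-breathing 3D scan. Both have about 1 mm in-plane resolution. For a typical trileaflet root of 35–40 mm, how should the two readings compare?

Treating a diameter as independent of its direction works for the tubular aorta, which is nearly circular. The root at the sinuses lacks that property. It has three outward bulges, with the commissures lying in the indentations between them. A maximum cusp-to-cusp line spans two bulges, whereas a cusp-to-commissure line ends in an indentation.

For a rough estimate, the root can be modelled as three overlapping circles of 13 mm radius, each centred 7 mm from the axis. The widest sinus-to-sinus span is then about 38 mm, and the distance from a sinus to the opposite commissure is about 35 mm. Shallower sinuses narrow the gap, while asymmetric ones can widen it. A difference of this size is systematic and will survive averaging across readers and patients.

Acquisition differences could also contribute, through thicker cine slices, respiratory blur or slightly different diastolic timing. With good images, these are likely to shift the mean by roughly a millimetre or less, so they are unlikely to cancel the geometric effect.

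The cine reading should therefore typically exceed the 3D reading by roughly 2–3 mm, even if both scans depict the root perfectly. As planned, that offset cannot be separated from a difference between sequences. Use the same convention on both scans, ideally recording both conventions on each, and analyse bicuspid roots separately because their landmarks differ.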